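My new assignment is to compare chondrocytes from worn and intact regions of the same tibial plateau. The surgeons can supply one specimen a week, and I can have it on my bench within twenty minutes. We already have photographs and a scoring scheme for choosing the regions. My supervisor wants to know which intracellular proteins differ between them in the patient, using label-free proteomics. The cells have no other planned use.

Chondrocytes keep making and destroying proteins for as long as they are alive in a digest. NOS2 and MMP3 can rise from isolation alone, and I could easily mistake that for disease. Pairing regions may not cancel it, since worn and intact tissue could respond differently. Could I just work quickly and add cycloheximide? That would leave signaling and protein breakdown running.

So I must stop the cells while they are still in their matrix. Fragments from each region will go directly into 0.1% paraformaldehyde and stay there for 2 hours at 4°C. Only after rinsing in PBS will I move to 37°C for pronase (0.1%, 1 hour) and type I collagenase (0.1%, overnight). Such mild treatment leaves the cells recoverable and some 7,000 proteins measurable by LC-MS/MS.

I will also fix spare portions after digestion. If HMOX1 is equally high both ways, my fixative probably arrived late or penetrated poorly. Even a good preparation only approximates the patient's cells, especially for surface proteins exposed to the enzymes.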